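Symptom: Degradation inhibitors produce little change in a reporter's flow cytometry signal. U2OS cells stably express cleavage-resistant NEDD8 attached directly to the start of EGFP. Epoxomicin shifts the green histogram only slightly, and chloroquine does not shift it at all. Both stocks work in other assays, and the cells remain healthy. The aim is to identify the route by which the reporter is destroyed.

Likely cause: Protein is building up unseen, because this direct fusion fluoresces poorly in mammalian cells.

Remedy: Reclone with eight spacer residues after NEDD8, which should make the reporter visible while leaving it short-lived.

Verification: The fix may not transfer to every line, so expose your U2OS cells to 10 µM MLN7243 for two hours to block ubiquitin activation. From matched samples, calculate added mean fluorescence per unit of added GFP blot signal, keeping exposures linear. Include a proven destabilized GFP on the same membrane. A severalfold shortfall means you should change spacers or rely on immunoblotting.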